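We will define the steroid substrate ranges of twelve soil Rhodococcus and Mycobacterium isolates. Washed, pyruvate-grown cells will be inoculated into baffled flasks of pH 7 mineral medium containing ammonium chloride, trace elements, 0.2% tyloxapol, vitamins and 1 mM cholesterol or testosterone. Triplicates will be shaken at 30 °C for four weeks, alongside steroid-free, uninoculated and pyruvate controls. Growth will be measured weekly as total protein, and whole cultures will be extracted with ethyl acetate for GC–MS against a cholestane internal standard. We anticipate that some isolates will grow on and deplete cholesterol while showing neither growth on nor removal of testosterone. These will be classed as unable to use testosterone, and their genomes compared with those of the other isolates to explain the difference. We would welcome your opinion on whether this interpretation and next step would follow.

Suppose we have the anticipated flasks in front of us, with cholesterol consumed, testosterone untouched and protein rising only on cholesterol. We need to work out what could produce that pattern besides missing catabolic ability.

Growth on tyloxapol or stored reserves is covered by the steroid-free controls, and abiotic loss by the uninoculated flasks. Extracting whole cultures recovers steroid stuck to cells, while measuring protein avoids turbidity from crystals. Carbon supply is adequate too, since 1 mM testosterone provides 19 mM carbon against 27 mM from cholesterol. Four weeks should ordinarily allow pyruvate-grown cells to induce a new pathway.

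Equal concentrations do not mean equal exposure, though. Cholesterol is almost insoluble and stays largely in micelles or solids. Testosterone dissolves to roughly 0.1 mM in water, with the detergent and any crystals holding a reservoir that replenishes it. Does that make testosterone usable when tyloxapol is our only carrier? Chemistry cannot settle this. Limited experimental evidence from such bacteria indicates that the carrier required depends on both strain and steroid, and some cholesterol users grow on testosterone only with cyclodextrin, despite its greater solubility.

Before classifying anything, we should rerun just the negatives on 1 mM testosterone under two tyloxapol-free conditions, 1% methyl-β-cyclodextrin and no carrier, each with matched controls. If protein reproducibly rises and testosterone falls in either, the isolate is a user, and we would have searched its genome for a missing pathway that is actually there. If both stay negative, comparing genomes becomes reasonable, with the isolate labelled as showing no detectable use under three delivery conditions.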